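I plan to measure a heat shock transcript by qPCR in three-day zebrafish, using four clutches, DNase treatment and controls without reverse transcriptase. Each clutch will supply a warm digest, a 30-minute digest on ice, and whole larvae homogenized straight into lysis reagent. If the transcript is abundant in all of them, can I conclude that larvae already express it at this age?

Best answer: Genomic DNA is the first thing most people would query, but your DNase step and controls address it.

The subtler issue is that tissue processed alive has time to respond, and can manufacture the very signal you want. Larval cells make heat shock RNA even during digestion on ice. Matching warm and cold digests therefore leave a transcript's origin uncertain, which is why people label new RNA with 4-thiouridine and compare it with intact labeled animals.

That artifact needs an interval of continued transcription, though, and your homogenized larvae have none. Lysis stops synthesis at once, so what you find there was present beforehand. Their cell composition differs from that of the digests, but you aren't assigning the transcript to a cell type.

So yes, you could draw that conclusion. Run the qPCR as planned, and cite the whole-larva values as your evidence.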